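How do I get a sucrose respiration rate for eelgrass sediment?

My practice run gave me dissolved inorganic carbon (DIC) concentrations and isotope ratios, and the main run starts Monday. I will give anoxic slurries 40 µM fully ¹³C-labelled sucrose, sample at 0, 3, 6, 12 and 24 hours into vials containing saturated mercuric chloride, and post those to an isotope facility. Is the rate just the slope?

Most people would fit that slope straight away, but mercury sometimes fails to stop metabolism, so sucrose could become ¹³CO₂ in the post.

At every draw, immediately freeze 2 ml unpoisoned at −20 °C, then measure its labelled sucrose by gas chromatography–mass spectrometry. The matching vial's excess ¹³C, [DIC] × (its ¹³C atom fraction − the natural fraction), must not exceed twelve times the labelled sucrose lost since zero. Before fitting, drop and report vials that overshoot by more than combined measurement error. Undershooting is normal, so minor storage respiration can escape detection.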